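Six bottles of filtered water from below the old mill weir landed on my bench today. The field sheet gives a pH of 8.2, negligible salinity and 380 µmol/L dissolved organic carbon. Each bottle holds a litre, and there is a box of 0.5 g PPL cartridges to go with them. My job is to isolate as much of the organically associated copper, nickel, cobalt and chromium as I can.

I can lose metal in two ways. Acid can pull it off its ligand, or the ligand can fail to stick to the cartridge. The first worry tempts me to leave the pH alone, but the second loss is larger, because most ligands are ionised at pH 8.2.

Going to pH 2 should hold back around four times the carbon. Even with half as much copper per carbon, I come out twofold ahead. Nickel should roughly double too, cobalt should track carbon, and chromium should climb tens of times. At mid-estuarine salinity I would gain no copper or nickel, but this water is fresh.

So I will add trace-metal-grade HCl to a measured pH of 2 and load slowly onto cartridges prepared with methanol and 0.01 M HCl. One bottle contains 0.38 mmol of carbon, which fits one cartridge. After rinsing with two cartridge volumes of 0.01 M HCl and drying under nitrogen, I will elute with at least 2.5 mL of methanol.

Those gains are only a guide, so I will split two bottles between both pH values and run blanks. My report will state the extraction pH without claiming that native complexes survived.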